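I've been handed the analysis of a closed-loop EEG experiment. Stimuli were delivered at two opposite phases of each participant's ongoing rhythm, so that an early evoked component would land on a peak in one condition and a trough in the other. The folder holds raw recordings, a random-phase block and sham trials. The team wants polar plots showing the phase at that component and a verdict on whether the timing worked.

What matters most is which samples feed each angle. My usual zero-phase filter would reach forward into the later evoked waves, which could drag both conditions toward one phase. I might see perfect opposition at onset, near agreement 60 ms later, and wrongly blame the timing.

So I'll cut each raw window at the instant being measured and use the endpoint-corrected Hilbert transform. That means taking an FFT, zeroing negative frequencies, doubling positive ones, and multiplying by a causal band-pass's complex response (0.75f to 1.25f, for rhythm frequency f). I then invert and keep the last angle.

The polar plots get windows ending at the component. The verdict gets windows ending at onset, where the mean of exp(i × error), in radians, gives bias as its angle and consistency as its length.

Leakage is only the probable cause of such collapses, so I'll add the average random-phase response to the shams and see whether that alone makes zero-phase estimates converge. My caption must also admit that lagging causal estimates can't prove the rhythm went unperturbed.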